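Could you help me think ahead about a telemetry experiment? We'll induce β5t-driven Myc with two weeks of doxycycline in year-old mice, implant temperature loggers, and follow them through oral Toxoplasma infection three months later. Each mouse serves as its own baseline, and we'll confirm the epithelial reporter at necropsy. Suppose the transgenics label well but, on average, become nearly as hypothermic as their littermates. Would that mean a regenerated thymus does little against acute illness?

No, because most of those transgenics would never have had a regenerated thymus. Expect roughly one in three to regrow, with similar labeling in those that don't. If only responders held their temperature better, your average would show about a third of their advantage. Using each mouse as its own baseline doesn't undo that mixing.

Here is the plan I'd follow. Begin with uninfected induced mice and doxycycline-treated littermates. Measure the upper thymus by 40 MHz ultrasound, then count its cells and check labeling. Find the volume corresponding to 1.5 times mean aged-control cellularity, and note both its error rate and the share of mice above it.

For telemetry, induce at least triple the responders you need, adjusting to that share. Scan before infection, since Toxoplasma shrinks the thymus within days and necropsy will be too late. Any link with temperature will be an association, as you can't assign regrowth at random.

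Then plot four sets of traces, for enlarged transgenics, unenlarged transgenics, treated aged littermates and young mice, and judge the benefit from those.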